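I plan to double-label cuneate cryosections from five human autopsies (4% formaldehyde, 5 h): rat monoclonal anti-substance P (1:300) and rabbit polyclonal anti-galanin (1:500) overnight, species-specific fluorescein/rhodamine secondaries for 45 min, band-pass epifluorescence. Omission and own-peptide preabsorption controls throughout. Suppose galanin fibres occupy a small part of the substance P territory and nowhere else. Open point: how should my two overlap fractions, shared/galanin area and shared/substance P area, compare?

Shared/galanin area should be much larger than shared/substance P area. Both fractions have the same numerator, and the galanin field is a small region inside a much larger substance P field.

Could cross-reaction create that nesting? If anti-galanin recognised substance P appreciably, it should label the whole substance P territory, which a restricted galanin field argues against. The reverse would require the substance P monoclonal to bind galanin. Own-peptide preabsorption would not exclude that, but the peptides have unrelated sequences, and galanin lacks the amidated tachykinin C-terminus that such antibodies usually recognise. There is no good reason to expect it with this pair. Species-specific secondaries, omission controls and band-pass filters cover the more ordinary routes to false overlap.

I will threshold each channel against its controls, measure galanin, substance P and shared areas in the same fields, and calculate both fractions for each autopsy, giving five paired values. Their ratio equals substance P area divided by galanin area. For illustration, if galanin covers a tenth as much area and falls wholly within the substance P label, the fractions are 100% and 10%. Both will be lower wherever separate fibres interweave without sharing pixels, but their ratio will stay the same.

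The asymmetry therefore holds: shared/galanin should be high, approaching 1 for outlined territories, while shared/substance P should be low because most of that territory contains no galanin.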